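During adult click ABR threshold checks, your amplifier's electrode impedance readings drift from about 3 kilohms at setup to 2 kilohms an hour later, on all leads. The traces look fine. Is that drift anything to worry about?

No, that drift is normal, and it's in the helpful direction. Impedance usually falls after electrodes go on, as the gel hydrates the outer layer of skin and the contact warms up. A gentle drop on every lead is just what that settling looks like.

Both readings are within the usual target of under 5 kilohms, with no more than about 2 kilohms between electrodes. That balance matters more than the exact value, because mismatched electrodes make the amplifier worse at rejecting mains interference, and yours are moving together. The amplifier's input impedance is also so much higher that a 1 kilohm change has no meaningful effect on amplitudes, latencies or thresholds. You can compare early and late traces as they are, with nothing to repeat or correct.

I'd only step in for a different pattern:

- If one lead climbs above about 5 kilohms or pulls away from the others, it is probably lifting or drying out, so clean the skin and reapply it.
- If readings jump around or hum suddenly appears, check the clip and connector, then try another lead.

Otherwise, carry on as you are. Putting the electrodes on before otoscopy and instructions gives them five to ten minutes to settle, which can save you from scrubbing a borderline site again.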